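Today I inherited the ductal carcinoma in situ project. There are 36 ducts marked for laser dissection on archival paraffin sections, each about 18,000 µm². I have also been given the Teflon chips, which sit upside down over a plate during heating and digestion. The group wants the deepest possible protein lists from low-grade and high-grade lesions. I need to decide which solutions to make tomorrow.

I will make plain 25 mM TEAB and use 13 µL per duct. My habitual DDM stays on the shelf, because a drop suspended from Teflon probably loses little protein to the surface, and adding detergent tends to shorten the protein list. I should not expect a sweet spot at a low dose. Since not every lab finds this, I will first run five matched regions without DDM and five with 0.02%, search the sets separately, and compare protein and peptide counts.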